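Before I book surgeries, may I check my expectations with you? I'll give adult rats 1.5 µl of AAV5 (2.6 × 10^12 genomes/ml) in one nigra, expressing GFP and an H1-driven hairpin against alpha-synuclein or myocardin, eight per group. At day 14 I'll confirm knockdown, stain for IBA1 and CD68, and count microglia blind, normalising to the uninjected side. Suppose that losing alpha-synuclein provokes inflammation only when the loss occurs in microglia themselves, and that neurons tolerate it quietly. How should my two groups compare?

If I imagine this ending with a misleading answer, I see extra inflammation in the alpha-synuclein group being blamed on neurons, when the hairpin had actually acted in microglia. H1 can work in either cell, and confirming nigral knockdown wouldn't tell me which cells were affected.

For that to happen, though, AAV5 would have to express enough hairpin in a substantial share of microglia. In the nigra it mainly transduces neurons, with some astrocytes, while microglia are notoriously resistant. Engulfing particles or GFP-containing debris seldom yields productive expression. At about 4 × 10^9 genomes, I would expect too few silenced microglia to shift the counts, and GFP with IBA1 in the same sections offers a simple check.

I also expect the needle, capsid and GFP to cause some inflammation, which normalising to the uninjected side won't remove. Both groups share those insults, however, so they shouldn't separate them.

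Under your supposition, I expect the groups to look essentially alike at day 14, despite clear neuronal knockdown in one. IBA1 and CD68 counts should be near or modestly above the uninjected side in both, mostly around the track. A clear excess with the alpha-synuclein hairpin would not be what your hypothesis predicts.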